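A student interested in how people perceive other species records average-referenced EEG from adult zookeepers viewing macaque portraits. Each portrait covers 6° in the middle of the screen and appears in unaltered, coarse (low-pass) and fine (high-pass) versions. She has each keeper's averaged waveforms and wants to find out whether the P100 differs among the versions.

**Why might the standard sites, O1, Oz and O2, mislead her?**

Small, central high-pass faces can evoke a negative peak at all three, probably because fine detail adds an overlapping negativity. Including these sites would then understate the P100 for one version only. A waveform combining all versions could still look normal.

**Where should she measure, and how can she justify it?**

She should use PO7 and PO8 throughout, after viewing each version's grand average at all five sites alongside scalp maps. A site qualifies by showing a positive-going peak for every version, whatever the difference between them. Evidence from human faces is mixed and may not transfer to macaque faces, so this inspection is essential.

**Should she search for an early, small high-pass peak?**

No, because neither order is consistent across labs. She needs one window enclosing all the peaks with space to spare, initially 60 to 140 ms and longer if necessary. For each keeper, version and electrode, she records the highest local maximum's amplitude and latency, checking that it comes before the N170.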